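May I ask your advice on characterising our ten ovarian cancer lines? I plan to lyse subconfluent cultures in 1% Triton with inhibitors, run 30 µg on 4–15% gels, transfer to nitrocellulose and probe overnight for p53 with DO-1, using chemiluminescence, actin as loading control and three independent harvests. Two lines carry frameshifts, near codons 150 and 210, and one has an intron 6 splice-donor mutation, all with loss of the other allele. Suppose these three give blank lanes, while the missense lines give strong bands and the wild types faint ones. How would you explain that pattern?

The first thing I notice is that DO-1 binds near the N terminus, at about residues 20 to 25. All three mutations lie well downstream, so any truncated protein would still carry the epitope. That means the blanks can't be put down to loss of the antibody's binding site. Could the shorter products have been lost from the blot instead? I would expect them at roughly 20 to 35 kDa, which a 4–15% gel and nitrocellulose handle well. And since you can see the faint wild-type bands, the extraction and detection are sensitive enough to pick up quite modest amounts.

So there is probably very little protein there, and that fits the genotypes. Frameshifts near codons 150 and 210 bring in premature stops well upstream of the last exon junction, making the transcripts good targets for nonsense-mediated decay. Loss of the intron 6 donor would usually do the same, through intron retention or out-of-frame skipping of exon 6. Whatever truncated protein is made lacks an intact DNA-binding domain and the tetramerisation domain, and may well be unstable. With the other allele gone, nothing supplies full-length p53.

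The other lanes follow from turnover. Wild-type p53 induces MDM2, which marks it for degradation, so unstressed cells keep only a little. Missense mutants generally fail to drive that feedback and are often further stabilised by chaperones, so they accumulate and give strong bands.

With even actin signals and the same result in three harvests, I would read this as the classic p53 pattern: accumulation in the missense lines, low basal expression in the wild types, and no detectable protein in the frameshift and splice lines. You can reasonably describe those three as p53-null by immunoblot, in agreement with their sequences.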